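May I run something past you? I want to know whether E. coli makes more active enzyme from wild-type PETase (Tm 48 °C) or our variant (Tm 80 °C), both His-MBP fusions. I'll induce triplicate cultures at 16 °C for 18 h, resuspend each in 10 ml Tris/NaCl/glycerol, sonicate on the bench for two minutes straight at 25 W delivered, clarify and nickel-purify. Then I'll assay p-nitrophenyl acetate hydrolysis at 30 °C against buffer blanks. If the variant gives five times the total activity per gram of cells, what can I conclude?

Only that you recovered five times more activity, because you may have cooked the wild type during lysis. Let's see: 25 W for 120 seconds is 3,000 J, and 10 ml takes about 42 J per degree, so that's roughly a 70 °C rise without losses. Even allowing for some cooling and a cold start, you'd probably pass 48 °C comfortably, while the variant could largely survive. Unfolded wild type would then aggregate or lose activity, which could explain the whole difference. I'd repeat with short pulses in ice water, keeping the sample below about 10 °C, and also compare activity per milligram, since the variant might simply turn over faster.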